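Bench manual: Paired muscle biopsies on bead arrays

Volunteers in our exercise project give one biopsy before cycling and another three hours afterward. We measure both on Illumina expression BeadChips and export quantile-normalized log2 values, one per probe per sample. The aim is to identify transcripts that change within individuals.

1. **Graph mean paired differences against average intensity.** Normalization can leave curvature, especially after a largely one-directional response. Pairing does not cancel it, and it can generate most of the small significant changes.
2. **Graph each sample too.** Use M = x − r against A = (x + r)/2, where r averages the middle half of each probe's values. Correct only if the plots depart from zero.
3. **Find shared anchor probes.** Starting with N noncontrol probes, rank within samples and eliminate the (N − 5000)/4 with the largest rank variance. Make four passes, ranking afresh because responsive transcripts shift the others.
4. **Smooth M against A through the anchors alone.** This protects real induction. Use lowess with span 0.25 per sample, and subtract the interpolated curve from every probe.
5. **Verify before running paired tests.** Support for this correction comes from Affymetrix data and simulations, so check on BeadChips that curvature disappears and replicate variance declines. Compare the hit lists as well.

Anchors work only when many transcripts, from dim to bright, remain unchanged.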